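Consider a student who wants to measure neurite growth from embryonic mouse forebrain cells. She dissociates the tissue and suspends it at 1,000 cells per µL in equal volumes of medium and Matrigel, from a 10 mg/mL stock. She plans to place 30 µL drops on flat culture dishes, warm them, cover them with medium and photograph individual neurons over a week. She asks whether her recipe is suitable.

The detail to notice is that these are sparse cells in freestanding drops. The gel alone has to hold its shape through a week of medium changes.

You may remember that the same cells can do better with less Matrigel when grafted. That applies when they are packed at around half a million per microliter into a small cortical cavity. There, one part Matrigel to four parts medium can set adequately, and richer mixtures can leave inconsistent grafts with gaps at the host border. Support from the walls and the cells may be the reason. Laboratories differ on that result, so anyone doing such grafts should check it with a pilot.

Our student has no walls, no host border and a suspension five hundred times thinner. Ordinary guidance therefore applies, and she wants at least 3-4 mg/mL protein. Half of 10 gives her 5 mg/mL, which is fine. She should mix everything cold, let the drops gel at 37 °C, confirm that they hold, and add medium gently as planned.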